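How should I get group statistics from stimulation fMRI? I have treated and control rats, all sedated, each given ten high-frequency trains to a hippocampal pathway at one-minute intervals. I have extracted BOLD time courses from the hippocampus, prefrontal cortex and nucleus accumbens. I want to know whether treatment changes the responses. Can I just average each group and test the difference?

Sort the sessions by their first hippocampal response before you average. Expect about half to stay elevated long after that train, probably because of afterdischarges. These sessions also have larger late hippocampal responses and can have weaker prefrontal ones, so neither deleting train one nor correcting baselines solves the problem.

If the states differ by D, which you can estimate from controls, pooling shifts your group difference by (p1 − p2) × D, where p1 and p2 are the groups' prolonged fractions. With eleven rats per group, chance typically contributes about 0.2 × D either way. Variance grows too.

1. Normalize each hippocampal trace to its initial baseline. Avoid filters that erase sustained elevations.
2. Blind to treatment, measure recovery time after train one and put the cutoff between the two clusters. Label every scan afresh, since rats can switch. If there is only one pattern, do not split.
3. Use that label for all regions. The accumbens may show no prolongation itself.
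4. Report state counts per group and the all-animal comparison. Treatment may change afterdischarge probability, which is a finding in itself and can bias within-state tests. Small samples cannot rule this out.
5. Calculate each response as 100 × (signal / baseline − 1), with the preceding 12 seconds as baseline.
6. Average trains five to ten into one value per rat and region. Examine train one separately.
7. Compare treatments within states by fitting amplitude ~ treatment × state. If only the prolonged class is large enough, analyze it alone and restrict your conclusion to it.
8. Compare time to peak too, because it can shift without amplitude changing.

Finally, check that splitting shrinks the spread after train one and that borderline sessions do not decide the result. The evidence comes from small groups under medetomidine, so confirm afterdischarges electrically if you can.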